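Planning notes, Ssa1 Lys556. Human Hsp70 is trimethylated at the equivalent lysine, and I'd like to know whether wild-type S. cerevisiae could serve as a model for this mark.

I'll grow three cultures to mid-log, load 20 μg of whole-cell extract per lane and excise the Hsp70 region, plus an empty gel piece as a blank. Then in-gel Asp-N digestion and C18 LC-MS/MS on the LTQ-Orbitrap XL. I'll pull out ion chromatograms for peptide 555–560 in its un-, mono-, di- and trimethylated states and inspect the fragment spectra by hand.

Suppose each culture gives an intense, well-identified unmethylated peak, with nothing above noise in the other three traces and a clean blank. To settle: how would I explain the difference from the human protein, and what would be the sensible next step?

Before explaining an absence, I want to know whether I could have lost the methylated peptide while keeping the unmethylated one. Trypsin would worry me, because methylation hinders cleavage at lysine. Asp-N cuts before aspartate, though, so all four states should yield the same peptide. A nearby methyl group might alter the cleavage rate, but is unlikely to abolish it. A six-residue peptide could escape a C18 column, yet my unmethylated form is retained well enough to give an intense peak, and methylation preserves the positive charge and usually shifts retention only slightly. Ionisation might differ modestly. Hiding a substantial methylated population would take a selective loss of orders of magnitude, which I don't find plausible. Extracted chromatograms also don't depend on the instrument choosing an ion for fragmentation.

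I also wonder whose peptide I'm seeing, since Ssa2 is nearly identical, runs in the same band and may contribute the same sequence. That could dilute an Ssa1-specific signal a few fold, but both proteins are abundant, so it would hide only trace methylation. The clean blank argues against background or carryover supplying the peak.

I would therefore take the result at face value: Lys556 is essentially unmethylated in mid-log wild-type yeast, within my detection limit. The likeliest explanation is that the lysine is conserved but the enzyme is not. Human Hsp70 is methylated by METTL21A, and S. cerevisiae has related methyltransferases with other substrates but no clear counterpart for this job. Wild-type yeast is thus not a suitable model for the native mark. My next step would be to express human METTL21A in yeast, alongside a catalytically inactive version, and repeat the analysis. If methylation appears, I have shown that Ssa1 is a competent substrate and gained an engineered model. If it doesn't, I'd study the mark in human cells with and without METTL21A.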